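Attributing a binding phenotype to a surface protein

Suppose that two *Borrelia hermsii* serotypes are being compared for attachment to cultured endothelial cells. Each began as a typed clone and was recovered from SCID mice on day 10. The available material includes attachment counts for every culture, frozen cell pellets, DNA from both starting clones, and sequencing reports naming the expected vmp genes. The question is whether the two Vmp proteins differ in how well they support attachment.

The comparison depends on each culture displaying the protein on its label, and by day 10 most should be presumed mixed. Gene conversion replaces the expressed vmp gene spontaneously. Without antibodies, the founder survives while variants accumulate around it, so a sequencing report can name the right gene for an impure population. Those variants could mask a binding difference or create one.

Multiplying the switching rate by the number of generations predicts a few percent of variants at most. Do not clear the samples on that basis, because mixtures can be evident even by routine typing. Proceed as follows.

1. Amplify the expression locus separately from each pellet and both starting clones.
2. Run uncut and restriction-digested products side by side. Once partial digestion is excluded, extra bands or fragments totaling more than the amplicon suggest a mixture.
3. Read the chromatograms for overlapping peaks. Settle doubtful cases by deep sequencing or by cloning the amplicon. Sequencing n clones finds a variant at fraction f with probability 1 − (1 − f)^n, so a 95 percent chance of finding a 5 percent variant requires about 60.
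4. Compare attachment only among cultures that meet a stated purity requirement, and confirm their Vmp by immunoblot.
5. If too few qualify, repeat with an earlier harvest and minimal outgrowth. This is the most useful change. If necessary, reclone by limiting dilution and retype first.

Day 3 is a sensible first choice for the repeat, but the evidence that switching is undetectable then comes from immunocompetent animals. The day-10 expectation also has a narrow basis and may vary with strain, serotype and dose. Type a pilot time course for both clones before fixing the schedule. Until purity is established, attribute any attachment difference to the cultures, and withhold conclusions about the individual proteins.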